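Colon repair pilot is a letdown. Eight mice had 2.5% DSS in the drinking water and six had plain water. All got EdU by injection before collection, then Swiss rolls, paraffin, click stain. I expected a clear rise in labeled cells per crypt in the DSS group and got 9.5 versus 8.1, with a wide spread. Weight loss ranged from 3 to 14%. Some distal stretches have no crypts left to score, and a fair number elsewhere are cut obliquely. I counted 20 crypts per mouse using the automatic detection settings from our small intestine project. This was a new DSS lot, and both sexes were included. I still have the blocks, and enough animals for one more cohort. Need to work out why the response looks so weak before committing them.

My best bet is that the scoring is diluting a patchy response. Regeneration concentrates beside ulcers, oblique cuts undercount long crypts, and small intestine settings may merge crowded nuclei. I can test all of that on the existing blocks.

First I'll hand count, blinded, three controls and the three DSS mice with the greatest weight loss. If the software disagrees on the same crypts, detection needs retuning. If the difference only appears beside ulcers, sampling is the problem.

Then I'll work through the causes in order:

- Scoring comes first. I'll cut three levels about 100 µm apart and count 30 to 50 full-length crypts per region, recording labeled cells, labeled fraction and crypt height. Ulcer margins get their own category, and cryptless stretches become a percentage of length. The mouse remains the statistical unit.
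- Collection may have been too early. Proliferation can fall during DSS and rebound after withdrawal. Damaged mucosa with short crypts and little Ki67 would argue for a longer recovery.
- Injury was probably uneven, given the weight range. DSS lots differ and males tend to be more susceptible, so I'll plot labeling against histological damage, marked by sex and cage. Several nearly normal colons would justify adjusting the dose.
- EdU delivery may have varied. Strong Ki67 with faint EdU throughout an adjacent section would suggest a missed injection.

If rescoring separates the groups, I'll keep the dose and size the cohort from that variance. Otherwise, I'll spend a few mice checking this lot and the timing first, trying 3% only if injury was mild.

My default is five days of 2.5% DSS, refreshed every two days, then three to five days of water, with daily weights because loss continues after withdrawal. I'll use one sex or balance by sex, and give 50 mg/kg EdU exactly two hours before collection at a fixed time of day. If the rolls keep cutting obliquely, I'll fix the colons pinned flat.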